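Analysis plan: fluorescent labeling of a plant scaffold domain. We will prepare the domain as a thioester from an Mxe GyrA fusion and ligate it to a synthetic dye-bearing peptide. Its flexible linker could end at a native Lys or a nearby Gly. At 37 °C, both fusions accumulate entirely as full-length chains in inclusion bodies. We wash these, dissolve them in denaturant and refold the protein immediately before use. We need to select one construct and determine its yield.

The choice depends on whether the intein can act before we add thiol. When a fusion folds in the cytoplasm, a readily cleaved junction such as Lys, Arg or Gln can hydrolyze during growth, sometimes wasting nearly half the product. Gly is then a sensible starting point, although results vary between labs and need a pilot check.

Our fusions accumulate as intact, aggregated chains, and the intein becomes active only on refolding. There is no loss in the cell for Gly to prevent. We will therefore follow the published cleavage rankings and use Lys.

1. We will quantify the solubilized fusion per liter of culture, refold it without thiols and record the fraction recovered in soluble, full-length form.
2. We will promptly bind it to chitin and add 200 mM MESNA in well-buffered HEPES at pH 7.4. Cleavage will run at room temperature for at least 12 hours.
3. We will measure the released domain and examine a sample of beads on a gel. If much fusion remains, we will extend the incubation and review the refolding conditions.
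4. We will identify the thioester by mass spectrometry, expecting a mass 124 Da above that of the free acid. This will also reveal any hydrolysis during handling.
5. We will verify that the peptide has a free, reduced N-terminal cysteine, and run a small ligation as near 1 mM as solubility permits. Efficiency will be the molar fraction of domain converted to product.
6. We will calculate yield by multiplying fusion per liter by the fractions recovered after refolding, released as thioester and ligated.
7. We will compare the binding activity of the labeled product with that of the unmodified protein.

If the product is active, we will scale up the Lys construct according to that yield.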